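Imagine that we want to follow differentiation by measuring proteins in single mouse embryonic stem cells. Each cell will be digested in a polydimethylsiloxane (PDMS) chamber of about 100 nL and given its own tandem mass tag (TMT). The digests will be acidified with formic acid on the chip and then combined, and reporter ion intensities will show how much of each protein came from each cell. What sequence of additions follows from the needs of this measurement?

The decisive step is to quench with Tris for about an hour before any formic acid enters. We can reach that choice by tracing how a reporter signal is made.

First, a signal represents one cell only if its tag is attached to that cell's peptides alone. Labeling uses excess reagent, so the remainder must be consumed before the digests meet. In tubes, hydroxylamine does this job.

Second, the peptides must travel from their chamber to the outlet. Hydroxylamine combined with formic acid in PDMS produces bubbles along with darkening of the channels. Since bubbles can displace a digest or bar its path, the tube quench puts this second requirement at risk.

Third, we must decide which ingredient to replace. The buffer, triethylammonium bicarbonate (TEAB), looks like a candidate because acid liberates carbon dioxide from it. But when Tris takes the place of hydroxylamine, neither bubbles nor darkening appear, despite the continued presence of TEAB and formic acid. Tris also has a primary amine with which to consume TMT, so it meets both requirements.

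Fourth, that amine would compete with peptides for the tag, so Tris must enter after labeling. We allot it a whole hour because mixing in a chamber can be slow and the time to a complete quench is not established.

The reasoning fixes the order, and a working recipe for chambers of this size supplies the amounts. We coat the chambers with dodecyl maltoside before use. We label each digest for one hour with TMT in 100 mM TEAB and 10% acetonitrile, add 20 nL of Tris from a 200 mM stock, and wait the second hour. We then take the mixture to 5% formic acid with a 10% solution, hold it at 40 °C for 55 minutes, and combine the stem cell digests.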